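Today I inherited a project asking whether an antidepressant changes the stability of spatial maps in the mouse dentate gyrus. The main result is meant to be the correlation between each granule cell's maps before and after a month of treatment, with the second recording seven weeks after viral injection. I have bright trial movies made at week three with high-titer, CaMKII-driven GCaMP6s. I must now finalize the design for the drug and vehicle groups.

Those early movies cannot tell me whether the circuit will stay healthy. Heavy GCaMP6s expression in granule cells can bring generalized seizures around weeks 6–8, exactly when I measure stability. An apparent drug effect could then reflect altered seizures, even with vehicle controls.

Avoiding that matters more than catching every transient. I will use GCaMP6f, which is far less prone to this, at the weakest dose that yields maps in an implanted, full-length pilot. Since support is still slim, I will verify it against GFP controls using 24–48 hours of EEG, EMG and video each week.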